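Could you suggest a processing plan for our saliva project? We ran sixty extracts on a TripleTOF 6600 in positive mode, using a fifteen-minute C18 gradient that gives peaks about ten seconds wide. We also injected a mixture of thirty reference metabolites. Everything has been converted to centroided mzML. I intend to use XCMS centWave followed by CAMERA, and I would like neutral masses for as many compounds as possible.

Turn off centWave's prefilter before you process the batch. Its default, `c(3, 100)`, drops any trace without three scans of at least 100, which in files like yours can mean most adducts and fragments. Most protonated ions remain, so the table looks healthy, but CAMERA needs two related ions to infer a mass.

1. Begin with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`. That width suits your peaks. Allow for longer processing and perhaps two to three times as many features.
2. Build a checklist from the raw spectra of your reference metabolites, recording adducts and fragments that truly co-elute. Cover the whole gradient and intensity range, especially early eluters.
3. Try stricter prefilter and `snthresh` values, and keep the strictest that retain the checklist. Lowering `snthresh` cannot restore traces already discarded. Do not rely on an optimizer that leaves the prefilter out.
4. Run `groupFWHM`, then annotate both with and without `groupCorr`. Real adducts can differ in shape or apex, so reduce the correlation cutoff if known partners separate.
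5. Count the references that receive correct masses. For every miss, establish whether the companion went undetected, landed in another group, or lacked an adduct rule.
6. Retain unannotated features as possible [M+H]+ ions. Both findMAIN and mzAdan can handle lone ions, although you will have more candidates to verify.
7. Overlay chromatograms for assignments you intend to report, and investigate unusual mass errors. Creatinine can pass for dehydrated creatine, and [M+Ca-H]+ sits only about 9 mDa below [M+K]+.

This advice rests on limited evidence about recovering known compounds, and it does not establish false discovery rates or quantitative precision. Centroiding software also affects the intensity scale, so compare your mixture and one saliva file with the prefilter on and off.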